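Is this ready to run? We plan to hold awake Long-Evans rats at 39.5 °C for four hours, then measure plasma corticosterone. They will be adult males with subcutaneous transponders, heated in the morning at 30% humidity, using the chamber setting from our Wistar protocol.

Best answer: Not yet, because your number was tuned on one population and is going to another. Such numbers predict that newcomers will behave like the originals. Software trained to trace vessels in eye and chick membrane photographs can badly overcount branches in skin, possibly because the vessel widths are unfamiliar.

Your setting assumes that Long-Evans rats run as far above air temperature as Wistars do. If they run further above it, you will mistake overheating for a fever response.

For rats this is only a suspicion, but mouse strains can need settings 5 °C apart. C58/J, though cooler at rest, hold 39.5 °C at 33.5 °C and exceed 40 °C at the 38.5 °C that suits C57BL/6J. Agree stopping limits with your vet, start two or three rats several degrees below the Wistar setting, and add 0.5–1 °C only after they plateau below target.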